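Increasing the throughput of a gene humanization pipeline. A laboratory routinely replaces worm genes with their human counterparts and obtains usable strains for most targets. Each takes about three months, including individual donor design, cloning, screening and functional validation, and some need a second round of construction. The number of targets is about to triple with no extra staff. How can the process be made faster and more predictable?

The biggest gain is likely to come from standardising the design and running targets in batches. First review the last ten projects for where time went and why rebuilds were needed, since those make the schedule unpredictable.

Adopt one default donor: a codon-optimised human coding sequence with synthetic introns, retaining the native promoter. With the native 3' UTR, a correct, transcribed insert can fail to rescue even when the protein can substitute. If your rebuilds fit that pattern, try GFP::T2A, the human sequence and the unc-54 3' UTR, with the selection cassette retained downstream. This may not help every gene, and is unsuitable where native 3' UTR regulation matters.

Script the guide, homology arm and primer design, and buy donors as sequence-verified clones. Use one selection scheme, such as a hygromycin self-excising cassette, or neomycin with pharyngeal GFP if it will stay in, to minimise PCR screening. For inserts below about 2 kb, Cas9 protein with linear donors is often quicker.

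Start six to eight targets every two or three weeks, so that synthesis, injection and validation overlap. Sequence each full insertion by long-read amplicon sequencing and freeze two independent lines. Obtain or make the null while the donor is being synthesised, so that the rescue assay is ready and targets without a measurable phenotype are caught early.

For loci needing repeated replacement, leave a unique, efficient guide site in the deletion. Recombinase-mediated insertion at a common landing site is more predictable still, and suits targets where native regulation matters less.

Pilot this on one batch, tracking hands-on hours and first-pass success. Allow each target two injection rounds before moving it to a separate queue, so that difficult genes cannot stall the rest.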